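On a blot of cells given S-nitrosocysteine, the band of unoxidized PTEN enzyme can fade with no oxidized band rising to match. The antibody probably cannot reach its site on the altered protein, so oxidation is underestimated. Any assay tied to one molecular feature can mistake a different form for absence.

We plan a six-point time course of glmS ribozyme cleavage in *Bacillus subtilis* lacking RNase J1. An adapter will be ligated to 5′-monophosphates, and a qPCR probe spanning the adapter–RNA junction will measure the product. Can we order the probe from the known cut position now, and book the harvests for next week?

This assay is equally particular, and will report nothing for molecules that don't fit it. Ligase stands in for the antibody, and the ribozyme's 5′-hydroxyl for the hidden protein. The planned junction will scarcely form, so active cleavage could look negligible.

Unlike the PTEN signal, this one reappears nearby. In these cells an unidentified activity removes two nucleotides, leaving a monophosphate at +3, counting from the cut. Before booking:

1. Ligate pilot RNA with and without polynucleotide kinase treatment, and sequence the junctions.
2. Expect +3 without kinase. With it, +1 should also appear.
3. Order probes for both junctions, and check that each is specific.
4. Kinase-treat every time point and measure both, since the fraction trimmed is unknown.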